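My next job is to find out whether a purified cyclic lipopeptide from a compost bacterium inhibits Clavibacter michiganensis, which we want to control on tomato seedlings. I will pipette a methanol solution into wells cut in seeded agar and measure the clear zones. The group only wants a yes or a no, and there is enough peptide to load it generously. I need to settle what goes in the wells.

More peptide in a well does not always mean a bigger zone. One cyclic depsipeptide inhibits Lysinibacillus sphaericus best at about 5 µg per well and leaves no zone at ten times that. A generous load alone could therefore give me a false no, while a single small one could simply be too little.

I will dilute one stock to deliver 0.05, 0.5, 5, 50 and 100 µg, each in 50 µL of methanol in 7 mm wells. I need triplicates, a methanol-only control and a record of both mass and concentration.

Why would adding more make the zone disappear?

The cause is unknown, and it is not even settled whether mass or concentration governs the loss. The effect is established only for that compound and strain, so my own plates must show whether it applies here. Lower doses reveal such activity whatever the explanation.

If zones shrink as dose rises, I will add intermediate doses, confirm the high-dose blanks beside an active dilution on one plate, and report the lowest active, best and highest active doses. I will answer no, for these doses and this assay, only if the entire series is blank.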